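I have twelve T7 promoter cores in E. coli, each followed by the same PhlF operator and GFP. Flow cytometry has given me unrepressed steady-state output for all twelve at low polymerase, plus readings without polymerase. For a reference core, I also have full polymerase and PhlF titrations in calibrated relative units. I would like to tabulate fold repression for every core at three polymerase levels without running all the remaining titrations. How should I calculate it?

Each repressed reading arises from background, transcription that PhlF competes with, and a leak that survives any excess of PhlF. That leak follows drive, x = T/K_A, or polymerase level over the core's activation constant. Omitting it inflates fold repression, especially for strong cores.

Use G = β + αx^m/[1 + x^m + (R/K_R)^n] + δx, with R as PhlF level. Fit background β, maximum α, exponent m and reference K_A without repressor. The PhlF curve supplies K_R, n and δ = (plateau − β)/x, all shared across cores with this operator. Solve each core's K_A from its unrepressed output, then divide unrepressed by repressed predictions.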